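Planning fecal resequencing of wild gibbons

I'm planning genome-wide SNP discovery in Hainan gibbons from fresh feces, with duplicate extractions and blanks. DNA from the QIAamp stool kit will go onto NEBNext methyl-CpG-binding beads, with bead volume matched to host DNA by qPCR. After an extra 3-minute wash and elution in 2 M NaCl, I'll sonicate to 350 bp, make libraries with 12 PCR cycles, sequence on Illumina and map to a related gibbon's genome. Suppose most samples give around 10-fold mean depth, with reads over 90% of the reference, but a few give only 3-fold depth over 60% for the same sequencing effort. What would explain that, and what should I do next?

The telling detail is 60% breadth at 3-fold depth. Randomly scattered reads at that depth would cover about 95% of the accessible genome, so the poor libraries are uneven as well as shallow. That suggests too few distinct host molecules went into them.

Could methyl-CpG capture itself be responsible? It does favour regions rich in methylated CpGs, and mapping to a related species loses some divergent sequence. However, all your samples share those biases, and most reach 90% breadth, so neither explains why only a few do badly.

The likeliest cause is that those feces yielded little or degraded gibbon DNA. Host content varies greatly between droppings, often from a few percent to far below one percent. Matching bead volume to host DNA helps enrichment, but cannot supply missing molecules. With low input, residual bacterial and dietary DNA takes more of the reads, while PCR copies the few host fragments repeatedly.

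Compare the poor and good samples for host quantity by qPCR, percentage of reads mapped and duplicate rate. Check the duplicate extractions too. If both are poor, the specimen is probably the limitation, whereas one good extract points to a loss during processing.

If mapping is low but duplication is modest, sequence more deeply, or enrich twice when you have enough DNA. If duplication is high, more sequencing will mostly reread the same molecules. In that case, pool several fresh extractions, ideally from the mucus-rich outer surface, and make new libraries, or collect another dropping from that animal.

Meanwhile, proceed with SNP discovery in the 10-fold samples. Keep the 3-fold samples for analyses based on genotype likelihoods, since hard calls at that depth miss many heterozygotes, and use host qPCR to prioritise future extracts.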